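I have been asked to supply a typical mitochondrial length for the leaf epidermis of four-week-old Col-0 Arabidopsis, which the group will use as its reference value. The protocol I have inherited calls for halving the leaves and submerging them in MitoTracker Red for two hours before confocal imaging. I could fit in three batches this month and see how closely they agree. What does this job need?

A quick average from those leaves would overstate normal length. Mitochondria measure longer after that soak than in unstained reporter leaves, and my three batches could agree beautifully because they would all share the bias. Nobody has established whether the dye or the soaking does it, but I can avoid both. I need Col-0 expressing a mitochondrial reporter such as SHMT-roGFP2. I will cut one leaf at a time, skip the soak, and have it mounted and imaged in under four minutes. Those leaves will supply our reference value.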